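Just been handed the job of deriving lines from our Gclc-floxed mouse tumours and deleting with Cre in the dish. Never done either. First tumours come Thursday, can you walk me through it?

Establish the lines first and delete later, so each has a matched control. Before Thursday, get collagenase IV, DNase I, 70 µm strainers and DMEM/F12 with 10% FBS and pen/strep. Check whether the model already carries Cre, since Gclc could have recombined in the mouse.

Collect tumours into cold medium, keep each separate, and freeze a piece for genotyping. Trim necrosis, mince finely, and digest in 1 mg/mL collagenase with 0.1 mg/mL DNase for 30 to 45 minutes at 37°C. Strain, spin at 300 g for five minutes, wash and plate densely, ideally on collagen. Plate the leftover fragments too, as they often grow when the suspension doesn't.

Feed after two days. Fibroblasts usually lift first, so remove them with brief trypsinisations over several passages. Test for mycoplasma and freeze early, allowing four to six weeks overall.

With biosafety approval, infect with adenoviral Cre-GFP alongside GFP-only virus, trying MOIs of 25, 100 and 300. Tamoxifen-inducible CreER is better if you need timed deletion. Check recombination by PCR at day three, then protein and glutathione around days five to seven.

Nulls may die and be overtaken by undeleted cells, so use them soon after deletion and re-genotype as you passage. From infection onwards, keep a parallel dish in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Ferrostatin-1 is unlikely to suffice because the death can be apoptotic, and glutathione ethyl ester may not refill the pool. This recipe is for pancreatic cancer lines and results vary between labs, so check that your nulls form colonies in it over 10 to 17 days.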